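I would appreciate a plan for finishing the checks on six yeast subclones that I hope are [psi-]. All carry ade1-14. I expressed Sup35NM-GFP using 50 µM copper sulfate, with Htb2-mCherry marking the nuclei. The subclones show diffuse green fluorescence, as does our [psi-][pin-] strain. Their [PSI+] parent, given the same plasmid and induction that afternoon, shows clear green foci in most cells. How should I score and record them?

Your subclones can be read in the ordinary way, as provisionally [psi-]. Diffuse signal is misleading when Sup35NM itself is fused to mCherry, since that reporter usually misses existing aggregates, probably through cleavage into soluble fluorescent fragments. Your Sup35NM carries GFP, and it reveals aggregates in the parent under matching conditions. The mCherry on your histone plays no part in the score, so go ahead with the images you have.

1. Check that you are comparing the same induction time for every strain. If you took several time points, use the first at which the parent has clear foci, because longer overexpression encourages new aggregates.

2. Select cells using the nuclear or transmitted-light image, so that the green pattern does not influence which ones you count. Then inspect the green channel in several fields per strain, using consistent settings.

3. Divide the number of cells with foci by the number of expressing cells examined. Compare each subclone with both controls. One that resembles the [psi-][pin-] strain and falls far below the parent scores as negative.

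4. Note any rings or rods separately. They suggest that the reporter has begun aggregating afresh in a [psi-][PIN+] cell, and should not be added to the evidence for inherited [PSI+].

5. Make the routine independent check with ade1-14, using cultures that have not been induced. A [psi-] subclone should be red on low-adenine medium and fail to grow without adenine. The parent should be white or pink, and should lose that suppression after three passages on 4 mM guanidine hydrochloride. If colour and microscopy disagree, test for SDS-resistant Sup35 on a semi-denaturing agarose gel.

6. Record each subclone that passes both checks as [psi-], noting the construct, induction time and control scores. Freeze your stocks from the uninduced cultures.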